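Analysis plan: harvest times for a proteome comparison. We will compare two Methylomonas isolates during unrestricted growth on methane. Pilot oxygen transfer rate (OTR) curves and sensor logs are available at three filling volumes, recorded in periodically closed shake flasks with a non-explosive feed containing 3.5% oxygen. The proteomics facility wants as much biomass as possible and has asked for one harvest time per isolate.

Harvest times will be set from the end of log-linear respiration. For each pilot flask, we will fit the straight portion of ln(OTR) against time and mark where readings begin to stay below the line. We will harvest before the earliest such departure for that isolate at the chosen fill, checking the live trace on the day.

Harvesting just before the plateau would be reasonable in air, where the transition is abrupt. With this feed, OTR is expected to round off over several hours. A late harvest could therefore present differences in oxygen limitation as differences between isolates.

Sensor logs will be examined for oxygen losses within closures and across successive cycles. Both lower the saturation concentration, so the driving force for transfer shrinks as respiration grows. Earlier bends and lower plateaus at larger fills will support transfer limitation. A further pilot with extra nitrate will test whether nitrogen supply moves the bend.

Headspace depletion is not a proven cause of rounding, and the supporting evidence covers a single organism. Each isolate's timing will therefore come from its own curves.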